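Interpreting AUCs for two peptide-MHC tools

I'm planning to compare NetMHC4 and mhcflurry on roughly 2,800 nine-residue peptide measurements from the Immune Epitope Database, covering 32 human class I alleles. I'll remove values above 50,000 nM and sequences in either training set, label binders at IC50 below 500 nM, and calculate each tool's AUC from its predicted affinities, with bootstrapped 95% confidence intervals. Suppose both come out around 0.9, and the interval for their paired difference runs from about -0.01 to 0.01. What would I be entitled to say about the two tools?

Let's start with what AUC responds to: the chance that a randomly chosen binder is ranked ahead of a randomly chosen non-binder. With no predictive information, we would see about 0.5. If one tool were substantially better on these data, the paired interval would sit away from zero.

What else could give us 0.9? If we pool alleles, a tool earns some credit just for knowing which alleles have many binders in the dataset. That could lift both scores, but it would take extreme separation between alleles to explain 0.9 without real peptide discrimination. Per-allele AUCs would show its contribution, and whether opposite strengths cancel.

Could the tools be remembering answers? We have removed sequences in either training set, which closes the main route. Close analogues may remain and flatter both somewhat, but to conceal a meaningful gap they would have to favour the weaker tool, and both learn largely from the same public data. Dropping values above 50,000 nM probably removes easy negatives, making the same test slightly harder for both.

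So we can say that both tools discriminate binders well and perform practically equivalently on this benchmark, with any overall AUC difference unlikely to exceed about 0.01. That narrow paired interval is positive evidence of similarity. Our claim covers nine-residue peptides, this mix of 32 alleles and the 500 nM threshold. It does not establish equality for every allele, accuracy of the absolute IC50 values, or prediction of presentation or immunogenicity.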